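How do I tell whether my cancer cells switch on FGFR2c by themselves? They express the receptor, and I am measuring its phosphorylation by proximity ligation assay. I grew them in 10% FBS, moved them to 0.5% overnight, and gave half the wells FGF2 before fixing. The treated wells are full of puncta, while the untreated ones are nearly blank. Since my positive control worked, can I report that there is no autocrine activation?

Not yet. Some cells need serum to make FGF2, so your overnight starvation may have removed the ligand you were looking for. Adding FGF2 bypasses that loss, which is why the control can work in a falsely negative experiment.

Repeat with your main wells in fresh 10% FBS for 16 hours and a parallel set in 0.5%. For the last 30 minutes, give each set vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both agents, all with 5 µg/mL heparan sulfate. Count puncta per nucleus, and stain unstimulated wells from both sets for FGF2.

If full serum gives FGF2 staining and inhibitor-sensitive puncta, and both fade on starvation, you probably interrupted a loop. Serum can carry activators too, so identify the ligand by neutralization and its source by knockdown.

Evidence for this effect comes from one endometrial line, and FGF loops in some other cell types persist without serum. Let your staining decide: the starved negative is credible only if FGF2 expression held up.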